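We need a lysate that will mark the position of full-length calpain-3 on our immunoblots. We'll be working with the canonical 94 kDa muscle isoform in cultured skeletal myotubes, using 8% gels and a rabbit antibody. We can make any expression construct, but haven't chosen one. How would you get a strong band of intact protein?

The standard way to keep a protease whole is to mutate its active site, which prevents only the damage that it does to itself. That gains little if most cutting has another source. The splice variant hMp84, for instance, remains fragmented in melanoma cells after such a mutation, probably through the action of other enzymes.

For that to spoil your marker, self-cleavage would have to be a minor route. You have the muscle isoform in muscle cells, where rapid autolysis is known to dominate, so the standard way suits you.

Change the catalytic cysteine to serine, confirm the construct by sequencing, and express it in your myotubes. Expect it to accumulate largely intact, giving a much stronger 94 kDa band than the wild type. Freeze the lysate in aliquots and run one lane on each gel.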